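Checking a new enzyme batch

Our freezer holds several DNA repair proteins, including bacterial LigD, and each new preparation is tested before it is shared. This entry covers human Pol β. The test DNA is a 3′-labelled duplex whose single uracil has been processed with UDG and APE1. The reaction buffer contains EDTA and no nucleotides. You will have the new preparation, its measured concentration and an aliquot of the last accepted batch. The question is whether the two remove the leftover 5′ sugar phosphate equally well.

Use the buffer as written. Omitting metal and nucleotide causes a false negative when an enzyme must fill the one-nucleotide gap before releasing 5′-deoxyribose phosphate (dRP), as Bacillus subtilis LigD appears to do. The protein here is Pol β, whose lyase acts directly on gapped DNA. It needs neither added cofactors nor a redesigned substrate.

1. Prepare the incised DNA shortly before use and keep it on ice. The dRP group is labile, and its spontaneous loss narrows the range you can measure.
2. Divide one substrate mixture among the new batch, the accepted batch and a control containing only storage buffer. A shared mixture keeps differences in DNA preparation out of the comparison.
3. Dilute both proteins through the same concentration series and incubate them for the same time at the same temperature. Include dilutions that leave plenty of substrate, because completed reactions conceal a weak batch.
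4. Move the tubes to ice and add fresh NaBH₄ to 100 mM. Reduction stabilises the remaining dRP so that it survives electrophoresis.
5. Resolve the samples by 20% urea-PAGE. The 3′ label stays on both species, and the 5′-phosphate product runs slightly ahead of the reduced substrate.
6. Calculate F = product/(product + remaining dRP substrate). Leave out uncut DNA, which never offered the enzyme a 5′-dRP.
7. Correct each value as (F − F₀)/(1 − F₀), where F₀ comes from the control. This avoids crediting the protein with spontaneous release.
8. Accept the batch if its titration matches the reference within the usual variation between repeats. If it falls short, recheck its concentration and handling. The absence of nucleotide cannot explain weak release by Pol β.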